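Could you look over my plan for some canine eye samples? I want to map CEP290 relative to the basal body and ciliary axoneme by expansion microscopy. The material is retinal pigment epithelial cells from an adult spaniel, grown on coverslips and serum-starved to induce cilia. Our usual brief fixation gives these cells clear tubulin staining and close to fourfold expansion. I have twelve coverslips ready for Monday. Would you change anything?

I would keep your routine. Extended fixation becomes useful in dog samples when photoreceptor outer segments have to survive expansion, probably because their stacked membranes need extra support. Your cultured epithelial cells do not build outer segments, and you cannot assume they would tolerate a day in fixative as retina does.

On Monday, fix briefly, then anchor, gel, denature and expand as you normally do. Label tubulin and CEP290 on one sample first to check the signal. Then process the rest, scaling distances by each gel's ratio of expanded to original diameter.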